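Glance at a gel of fluorescently labelled DNA, and you might credit the whole glowing band to incorporated label. But impurities in the dye stock can travel with the DNA, raising every reading and shrinking fold changes. Whatever keeps pace with your target gets measured as your target. Try that idea on a practical choice.

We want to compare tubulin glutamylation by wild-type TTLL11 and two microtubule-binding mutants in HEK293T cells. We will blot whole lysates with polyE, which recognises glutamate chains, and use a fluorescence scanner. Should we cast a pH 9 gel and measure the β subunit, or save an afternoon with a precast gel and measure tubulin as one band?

Measuring one band trusts everything in it to be the target, so any fellow traveller will blur the comparison. Here tubulin stands for the DNA, and the impurity is an unidentified substrate running between α and β. It happens to stay glutamylated in binding mutants, making them look healthier than they are. A spin column removes dye impurities, but this signal is on a cellular protein, so we must separate it in the gel.

Cast the pH 9 gel, then, at 10%, with 74:1 acrylamide:bis and a tubulin-separating grade of SDS. Even now, don't assume that the next band down from α is β. Mark both subunits with their own antibodies, and quantify the polyE signal at β, excluding the band between them.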